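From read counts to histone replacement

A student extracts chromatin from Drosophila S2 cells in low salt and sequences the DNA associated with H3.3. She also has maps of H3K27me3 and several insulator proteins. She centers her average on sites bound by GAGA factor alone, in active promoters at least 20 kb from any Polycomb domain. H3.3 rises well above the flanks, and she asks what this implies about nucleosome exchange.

Let N be occupancy, f the fraction of nucleosomes carrying H3.3, and k the replacement rate. Ignoring extraction efficiency, H3.3 signal scales as Nf, whereas a brief metabolic label scales as Nk. H3.3 therefore follows exchange wherever f and k vary together, as they generally do because replacement outside replication deposits H3.3.

The agreement fails at dCTCF-bound H3K27me3 boundaries, where H3.3 peaks while labeling dips. Her sites, however, are GAGA factor promoters far from domain edges, where both signals climb. She can read her average conventionally, as indicating faster exchange.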